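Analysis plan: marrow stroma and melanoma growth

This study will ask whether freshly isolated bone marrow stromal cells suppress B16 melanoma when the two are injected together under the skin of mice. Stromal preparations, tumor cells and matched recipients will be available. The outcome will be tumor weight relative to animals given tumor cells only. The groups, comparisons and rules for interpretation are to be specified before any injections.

A conventional design would test abundant stroma and add more after a null result, which can wrongly classify the cells as inactive. In this model, growth is reduced at one stromal cell per ten tumor cells, slightly reduced at equal numbers, and similar to tumor-only growth at two per tumor cell.

Why should the effect fade? The cause is unknown. Subpopulations in the preparation might offset each other at high doses, or a larger injected cell mass might aid engraftment. Our design does not depend on the answer, since less stroma is sensible in either case.

As results are mixed across labs, we will check the pattern directly. Every mouse will receive 10⁶ tumor cells, with zero, 10⁵ or 2 × 10⁶ stromal cells from one preparation. Tumors will be weighed at approximately two weeks, and the stromal groups will be analyzed separately. The primary comparison will be the low dose against controls, and a null at the high dose alone will not count as inactivity. If low-dose tumors are smaller than those in both other groups, we will accept the pattern and continue at one per ten.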